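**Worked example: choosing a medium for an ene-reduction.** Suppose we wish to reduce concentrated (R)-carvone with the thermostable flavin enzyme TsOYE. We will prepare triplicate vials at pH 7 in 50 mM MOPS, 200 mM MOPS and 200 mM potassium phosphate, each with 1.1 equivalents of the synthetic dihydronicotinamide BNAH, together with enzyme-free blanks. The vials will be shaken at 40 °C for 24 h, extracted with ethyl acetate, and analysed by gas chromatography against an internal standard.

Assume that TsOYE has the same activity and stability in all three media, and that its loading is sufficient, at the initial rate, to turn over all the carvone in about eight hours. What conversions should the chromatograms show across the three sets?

The chromatograms count carvone and dihydrocarvone, so they report how much hydride reached the alkene. They cannot distinguish a slowed enzyme from an exhausted donor, and the blanks should show essentially only carvone in either case. Eight hours' worth of enzyme guarantees completion only if the starting conditions persist.

One thing that changes is pH. BNAH supplies a hydride, but the second hydrogen comes from the medium, so each turnover consumes a proton. At pH 7, 50 mM MOPS holds roughly 25 to 30 mM of its acidic form, 200 mM MOPS roughly 100 to 120 mM, and the phosphate roughly 80 to 100 mM. This would hardly matter with 10 mM carvone, but at 100 mM or more the weak buffer is exhausted early. The mixture then turns strongly alkaline, slowing the enzyme and promoting side reactions of the oxidised cofactor. Equal activity in the fresh media does not protect against this.

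The donor can also disappear unproductively. BNAH undergoes acid-catalysed hydration more readily than NADH, and dihydrogen phosphate catalyses this much better than MOPS does. With 1.1 equivalents, losing more than about 9% caps conversion. That is plausible over hours in 200 mM phosphate at 40 °C, although undissolved BNAH is partly protected and the rising pH slows the loss.

I would therefore expect unequal conversions, with 200 mM MOPS highest and approaching completion if its capacity covers the carvone loading. Phosphate should be somewhat lower, and 50 mM MOPS should stall well short, probably lowest at loadings of 100 mM or more. At several hundred millimolar, all three may stall, so exact percentages depend on your concentration. Measure the final aqueous pH, and test stalled vials separately with readjustment to pH 7 and with fresh BNAH. For preparative work, use MOPS with controlled acid addition.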